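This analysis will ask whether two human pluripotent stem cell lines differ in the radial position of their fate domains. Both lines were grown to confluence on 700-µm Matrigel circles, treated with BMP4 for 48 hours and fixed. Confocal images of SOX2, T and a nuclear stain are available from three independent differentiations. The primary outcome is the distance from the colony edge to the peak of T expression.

Radial marker profiling is the standard analysis, although it cannot establish three-dimensional shape. That matters when seeking protrusions with SB431542 and CHIR99021, where confluent islands mostly become domes despite correct markers. These colonies received BMP4 in a flat patterning assay, for which confluence is normal, so we will retain them and profile as usual.

We will normalize each marker to the nuclear signal, average it in concentric bins and locate the T peak. Lines will be compared by mean edge-to-peak distance, treating each differentiation as one replicate.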